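Magnetically tagged water lingers for seconds in the fluid around the brain. Blood flow models that declare this fluid silent hand its signal to nearby grey matter, whose flow then comes out too high.

Muscle imaging has a related trap. Pin water's free diffusion rate too high, and its movement looks more obstructed than it is, so the fit returns narrower fibres. Each time, a preset's error ends up in the answer.

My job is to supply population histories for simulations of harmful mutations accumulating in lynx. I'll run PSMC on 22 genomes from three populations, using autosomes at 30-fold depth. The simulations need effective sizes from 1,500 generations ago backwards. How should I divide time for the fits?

That division is my preset, and the sizes will inherit its faults as flow and diameter do. One falsely enormous recent interval would give my simulated lynx a spell of unrealistically weak drift.

Unlike the imagers, I can't just add a term or calibrate one setting for the cohort. Splitting PSMC's first interval suppresses spurious peaks in some individuals and provokes them in others, probably because each piece has less evidence behind it.

I'll therefore fit every lynx with "4+25*2+4+6" (unsplit), "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6", holding everything else constant. After checking that the older history agrees, I'll pass on each genome's curve with the smallest single-interval spikes, recording its pattern and marking as unresolved any period that spikes under all three.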